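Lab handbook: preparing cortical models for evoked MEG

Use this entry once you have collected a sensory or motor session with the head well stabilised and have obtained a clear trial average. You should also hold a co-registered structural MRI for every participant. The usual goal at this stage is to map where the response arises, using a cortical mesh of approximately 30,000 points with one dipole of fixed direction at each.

A model built quickly from white-surface normals assumes that columns cross that boundary squarely, and it tends to fit worse than it could. Polishing those normals is unlikely to help. Dense-mesh or patch-averaged versions differ by about 10°, while MEG resolves about 15°. Our default is the white-to-pial link vector, which differs by about 25°.

1. Extract white and pial surfaces with one-to-one vertices, because every vector needs two matched ends. A 1 mm T1 will do.
2. Decimate once by removing vertices, then give the second surface the same selection and triangulation. Separate decimations lose the matching.
3. Put each dipole at white vertex w and direct it along (p − w)/‖p − w‖, where p is the matched pial vertex. This step supplies the gain. Recompute lead fields, since they depend on direction.
4. Measure atan2(‖a × b‖, a · b) between candidate directions a and b at every vertex, because means below about 15° rarely repay the effort. Use one sign convention so that flips don't inflate the angles.
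5. Simulate patches at the session's SNR and invert with rotations increasing by about 7°. Record where free energy falls 3 short of the true model. Resolution depends on noise, more so than on co-registration error.
6. Fit every candidate to the same recording and subtract the decimated-normal free energy. List differences over 3 and under −3 separately, so that gains cannot hide losses.
7. Compare orientation methods and location surfaces by random-effects family inference, which allows participants to differ. Review peaks, as shifts of around a centimetre can alter interpretation.

Do not skip the comparison. This default has limited support, from empirical Bayesian beamforming alone, and better fit does not prove anatomical accuracy. It is unverified for induced responses and coarser meshes. Expect little difference at low SNR, and consider loosening the constraint when surfaces are untrustworthy.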